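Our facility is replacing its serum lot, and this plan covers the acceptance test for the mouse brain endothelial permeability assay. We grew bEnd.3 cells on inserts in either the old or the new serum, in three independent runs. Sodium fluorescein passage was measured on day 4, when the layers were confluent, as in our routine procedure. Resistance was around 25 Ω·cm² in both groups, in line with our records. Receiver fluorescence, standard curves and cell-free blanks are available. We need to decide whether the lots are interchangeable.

We will use the day 4 measurements and apply the routine comparison. Low resistance a few days after seeding calls for a longer wait when the cells have been differentiated from mouse embryonic stem cells, since those monolayers keep tightening for about a week. However, bEnd.3 is an immortalized line that ordinarily forms a leaky layer. Neither the stem-cell schedule nor its resistance threshold applies, and our readings give no reason to change the assay day or coating.

Fluorescence will be converted to amount using the standard curves. The receiver accumulation rate, divided by membrane area and starting donor concentration, gives Papp. Cell-layer permeability then follows from 1/Pe = 1/Papp − 1/Pblank. Values on the order of 10⁻³ cm/min would be unremarkable for such cells.

We will average replicate inserts within each run and estimate the ratio of new-lot to old-lot Pe, pairing by run. The new lot will be accepted if the confidence interval lies within the facility's preset tolerance. An interval too wide to decide will prompt further runs.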